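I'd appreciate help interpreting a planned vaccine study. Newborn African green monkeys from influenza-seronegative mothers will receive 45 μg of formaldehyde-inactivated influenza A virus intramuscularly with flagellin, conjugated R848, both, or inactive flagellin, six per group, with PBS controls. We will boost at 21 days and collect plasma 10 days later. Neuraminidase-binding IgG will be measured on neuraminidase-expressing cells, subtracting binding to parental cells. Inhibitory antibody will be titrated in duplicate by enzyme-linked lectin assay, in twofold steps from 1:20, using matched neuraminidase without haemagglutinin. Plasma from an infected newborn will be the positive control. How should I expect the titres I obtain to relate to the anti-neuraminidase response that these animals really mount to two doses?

Your titres should be a fair measure of the circulating anti-neuraminidase response to two doses. Seronegative mothers remove maternal antibody as a source of signal, parental-cell subtraction removes nonspecific binding, and leaving out haemagglutinin prevents anti-haemagglutinin antibodies from inhibiting the enzyme sterically.

Could day 10 be too early, given that neuraminidase is the less abundant, subdominant antigen? For you to miss the response, it would have to remain undetectable for 31 days after priming, through a boost, and only then appear. Recall antibody normally rises within a week and is near its peak at roughly one to two weeks. Subdominance mainly makes a response smaller, with little reason to delay it by weeks. Further affinity maturation might shift titres modestly, but every group is sampled on the same schedule.

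The straightforward reading therefore holds. Take the titres as representative, to within about one twofold dilution. If the infected-newborn plasma works and a vaccinated group shows background binding and inhibition below 1:20, those animals really made little or no circulating anti-neuraminidase antibody.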